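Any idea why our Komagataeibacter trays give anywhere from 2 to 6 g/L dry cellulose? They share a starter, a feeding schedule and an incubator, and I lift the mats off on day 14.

My best bet is uneven inoculum. Cells cling to cellulose, so one starter can deliver very different doses. Shake or blend it, strain through sterile gauze, and give each tray 10% by volume, remixing between pours. Grow the starter statically from a fresh colony, since shaking and repeated passage favour non-producers.

Next comes oxygen supply and position. Production follows surface area, so match tray size, fill depth and covers, level the shelves, and compare g/m² as well as g/L. Feeding can also flood or sink some mats, leaving layers, so add medium gently beneath the edge. If you feed from above and get loose sheets, anchor the first mat in stainless mesh with 1 mm openings fixed at the starting liquid surface, and add only about 1 mm of depth daily.

Finally, residual sugar and cells can inflate weights considerably. Wash in 0.1 M NaOH at 80 °C for an hour, repeating until white, rinse to neutral, and dry to constant weight at 60 °C.

Rewash and reweigh your heaviest and lightest mats first, as that's quickest. If the gap remains, run three trays per shelf with strained inoculum, recording final volume and pH. A tighter spread implicates the inoculum, while a shelf pattern suggests temperature or airflow. If poor trays fall below about pH 3.5, buffer the medium or reduce the glucose.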